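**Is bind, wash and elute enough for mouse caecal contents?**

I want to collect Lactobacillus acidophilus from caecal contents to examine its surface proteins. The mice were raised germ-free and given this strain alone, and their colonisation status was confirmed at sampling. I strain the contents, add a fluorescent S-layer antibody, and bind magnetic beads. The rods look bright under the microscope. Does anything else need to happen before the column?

**Best answer**

You can go straight to the column.

An extra step earns its place when the target comes from a community, such as the gut of a conventional mouse. There, other species can stick to the labelled cells and be retained with them, however good the antibody is. Rinsing the column does not dislodge them. In that setting you would give the bead-bound cells 15 minutes in 0.25% trypsin-EDTA at 37 °C before loading, which can shed the passengers and leave the label and magnetic retention intact.

Your animals started germ-free and carry one strain, so any bacterium attached to your target is more of your target. Digestion would gain you nothing in species purity, and it would probably clip some of the surface proteins you want to study.

Condition the column, load it in the magnet, and save the flow-through. Rinse three times with separation buffer, then take the column out and elute in 500 µL. Check both fractions for fluorescent cells to judge recovery, and wash the collected bacteria in protein-free buffer before analysis.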